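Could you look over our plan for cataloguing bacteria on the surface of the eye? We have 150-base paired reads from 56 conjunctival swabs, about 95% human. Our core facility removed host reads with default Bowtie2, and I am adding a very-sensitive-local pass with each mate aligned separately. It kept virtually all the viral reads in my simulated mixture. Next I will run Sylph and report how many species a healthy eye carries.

What catches my attention is that you tested the filter on simulated viruses, while your result is a count of real bacteria. In host-rich nasal material, those settings can spare viral reads yet cut Sylph richness by about two-thirds, even after default cleaning. That figure rests on one body site and one profiler, so measure it for the eye.

From your securely stored input reads, make two versions against T2T-CHM13, one default end-to-end and one very-sensitive-local with mates unpaired. Keep only pairs in which both mates survive, run Sylph identically, and compute 1 − (sensitive count / default count) per swab. A small Bray-Curtis distance cannot replace this calculation, because the species that vanish contribute little abundance.

Local alignment may discard bacterial reads over short matches, or it may clear human reads that supported false calls. For lost species you care about, align the discarded reads to both genomes. Full-length matches scattered across the bacterium suggest real loss, while better human matches suggest an artefact. Publish both counts in your catalogue, each with its settings.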